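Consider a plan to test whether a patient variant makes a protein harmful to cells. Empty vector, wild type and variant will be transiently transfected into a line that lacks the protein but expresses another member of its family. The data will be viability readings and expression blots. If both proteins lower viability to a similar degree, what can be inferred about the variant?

Each reading reflects the construct, its expression level and the host's own proteins. Matching expression controls the second factor but leaves the third in place, and a host with a paralog need not lack the protein's function.

Equal readings could therefore arise when wild type needs the paralog to kill and the variant does not. This happens with JIP3 and its R578C variant in HeLa cells, which express JIP4, although the mechanism is unsettled. For other pairs it is only a possibility, but that is enough to stop equal killing from proving a variant benign.

To test the dependence, you must vary the paralog. Confirm it by blot, then run all three plasmids under control and paralog siRNA. Because knockdown may itself affect survival, calculate:

Relative viability = viability with construct ÷ viability with vector under the same siRNA.

Selective rescue means that knockdown moves this ratio toward 1 for wild type while the variant's stays low. Reduced expression could mimic that, so blot for matched construct levels as well as knockdown.

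If both ratios respond alike or vector cells sicken, use inducible or endogenous expression. If rescue is selective and repeats with a second siRNA, keep the knockdown and conclude that the data support a toxic gain of function.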